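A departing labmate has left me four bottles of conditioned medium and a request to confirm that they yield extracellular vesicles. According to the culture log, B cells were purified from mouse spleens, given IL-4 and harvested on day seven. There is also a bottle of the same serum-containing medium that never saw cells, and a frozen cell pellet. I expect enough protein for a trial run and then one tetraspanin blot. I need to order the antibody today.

Most people would reach for anti-CD63, the classic exosome antibody, and fall back on CD81. Here both could come up blank with vesicles sitting in the tube. The log lists only IL-4, and under that condition CD9 is the one that blots reliably. Strong CD81 comes with lipopolysaccharide, and strong CD63 with lipopolysaccharide plus IL-4. So today's order is anti-mouse CD9. This guidance has a narrow evidence base, which makes my trial run worth doing.

I'll spin every bottle, including the unused medium, at 250 × g for 5 minutes, 2,000 × g for 15 and 10,000 × g for 30, then collect vesicles at 118,000 × g for 70. Roughly 10 µg goes into each lane without reducing agent, next to lysate from the frozen cells.

To say yes, I want CD9 well above whatever the serum contributes, and calnexin present in the lysate but undetectable in the vesicles. An empty CD9 lane sends me to a known positive first. I won't count missing CD63 or CD81 against any bottle.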